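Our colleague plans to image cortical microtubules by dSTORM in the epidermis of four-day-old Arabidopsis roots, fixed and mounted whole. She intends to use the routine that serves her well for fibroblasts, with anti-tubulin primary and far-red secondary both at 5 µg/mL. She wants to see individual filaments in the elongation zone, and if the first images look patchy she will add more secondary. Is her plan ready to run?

The secondary concentration needs to come down about a hundredfold. In whole-mount Arabidopsis roots, excess fluorescent secondary raises background and worsens localization, so her fallback pushes the wrong way. The 1-10 µg/mL that suits animal cells can leave no clear microtubules at all, a failure known from bench experience and not from a matched comparison.

She should use the primary at 1.0 µg/mL and titrate the secondary from about 0.04 µg/mL. The secondary deserves the effort because it affects precision most. Experience also says that going more dilute leaves filaments incomplete, so she should stop before gaps appear. Illuminating just below the critical angle will lower background further, although that alone will not rescue her fibroblast recipe.

Labs get different results with labeling concentration, so her first session should include matched roots at 5, 0.1 and 0.04 µg/mL secondary. She should expect the dilute roots to do best, with an estimated resolution near 40 nm, and adopt the concentration that gives the best precision with unbroken filaments.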